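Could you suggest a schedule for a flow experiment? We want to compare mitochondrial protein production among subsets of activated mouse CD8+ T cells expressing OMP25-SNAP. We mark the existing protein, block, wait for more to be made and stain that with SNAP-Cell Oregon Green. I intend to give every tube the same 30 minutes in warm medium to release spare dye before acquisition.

Schedule acquisition directly after staining. Wash two or three times at 4°C, keep the tubes on ice and read at once, using tag-negative and freshly blocked cells to check for leftover dye.

In warm medium, mitophagy keeps carrying labeled protein into lysosomes. Some subsets fade within 30–120 minutes and then resemble poor producers. Equal timing cannot fix unequal loss rates.

Treat any warm incubation as a degradation chase. Split off aliquots straight after labeling, add 20 nM bafilomycin A or vehicle, and sample at 30, 60 and 120 minutes. Protection by the drug, even if partial, points to turnover.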